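Whatever a model is forbidden to adjust, it makes up for elsewhere. Software that divides animal movement into behaviours often assumes that extreme readings almost never happen. When one arrives, the software invents a switch of behaviour to explain it, and sustained activity appears as brief bursts.

Brain perfusion scans suffer similarly. If the signal from cerebrospinal fluid is set to zero, the signal that the fluid really gives is mostly counted as blood flow in adjacent tissue. Both outputs carry the error of an untested premise.

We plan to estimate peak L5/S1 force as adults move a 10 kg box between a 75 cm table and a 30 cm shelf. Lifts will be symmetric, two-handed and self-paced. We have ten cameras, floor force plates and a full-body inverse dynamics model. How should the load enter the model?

Calculating hand forces from box mass would be our untested premise. It sets the furniture's support to zero, like the fluid's signal, and the spine inherits the difference. In the first and last quarters of handling, peaks can then be up to about 25% too high and too close to pickup or placement. Unlike the scan, this calls for an extra measurement. Other labs' experience is mixed, so verify it here.

1. Mount six-axis load cells in both handles, and record them together with ground reactions.
2. Apply the measured loads in laboratory coordinates, without adding box mass again.
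3. Extract early and late peaks separately, and compare them with the mass-based versions.
4. Check that the vertical pelvis residual, the model's artificial balancing force, peaks below 5% of the peak net external force. Distrust spinal loads wherever it spikes, even if its whole-phase average passes.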